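When you expand a tandem gene array by nicking both flanks, the two guides that work best alone may not make the best pair. At the native CUP1 array of budding yeast, with Cas9-D10A, two strong guides can add fewer copies than the sum of their solo rates, though more than either alone. A strong guide with a moderate partner can expand the array two to three times as fast as that strong pair. Even a guide that does almost nothing alone can roughly double a strong partner's effect. Keeping only the top guide from each flank would miss these pairs.

Strength here means copies gained per generation with one guide, which need not reflect how well it nicks. Changing a partner also changes its sequence and nick position, so the advantage belongs to the pair as a whole. One possible explanation is that two strong guides often break both ends at once and prevent productive repair. Another is that position or sequence decides which guides cooperate, regardless of strength.

At CUP1 with unmodified flanks, start with a strong guide (about 0.45–0.49 copies per generation alone) and a moderate one (0.15–0.21) on the opposite flank. If you already have a pair that works, copy its sequences and positions before varying either.

For a new pair or array, run your best guide with the strongest opposite-flank guide and, side by side, with one or two weaker ones. Don't discard a partner just because it is nearly inactive alone. Include each guide alone and a non-targeting control, all in the finished strain, because solo strength can change when the locus is engineered. Induce triplicate cultures for 3 days (10 nM β-estradiol for estradiol-inducible Cas9-D10A), measure copy number by qPCR, and divide the copies gained by the number of generations. Compare pairs by this absolute rate, since a pair can exceed the sum of its solo rates and still be slow.

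More-than-additive pairs also occur on other yeast arrays, but don't assume that the advantage of a weaker partner carries over to every array, to longer induction or to other organisms. At the yeast ENA1/2/5 array, the two best guides are weak and nearly equal, yet they make the best pair. With an engineered CUP1 flank, two guides that are strong elsewhere can make an exceptionally fast pair. A synthetic array with the same strong target on both flanks can fail to expand.

If you want the fastest expansion and a weaker partner adds more copies per generation, use it. If your two strongest guides match or beat that pair, keep them.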